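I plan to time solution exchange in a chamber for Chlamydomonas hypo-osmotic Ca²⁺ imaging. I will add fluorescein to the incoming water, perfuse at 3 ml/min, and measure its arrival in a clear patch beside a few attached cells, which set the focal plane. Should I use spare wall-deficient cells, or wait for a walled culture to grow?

Substituting a mutant is risky whenever the measurement relies on its responding like a normal cell, since losing a structure can alter sensing too. Wall-deficient Chlamydomonas are a case in point. For reasons still unproven, they tend to give no Ca²⁺ spikes in near-water, although they can react strongly to salt. If you were timing the switch by the first spike, you would need walled cells and a threshold of about 3%.

Your signal comes from fluorescein in the bath, though, and a silent cell marks the focal plane as well as a spiking one. Use the spare cells, keep the tubing and flow as they will be in later experiments, and time the fluorescence from the switch to its plateau.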